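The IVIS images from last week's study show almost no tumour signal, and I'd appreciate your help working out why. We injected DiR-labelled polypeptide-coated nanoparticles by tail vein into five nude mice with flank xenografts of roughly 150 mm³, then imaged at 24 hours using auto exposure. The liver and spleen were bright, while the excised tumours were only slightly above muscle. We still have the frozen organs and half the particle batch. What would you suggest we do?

Most likely the liver and spleen cleared the particles before many reached the tumour. Auto exposure may have made this look worse, because the brightest organ sets the exposure, but your weak excised tumours suggest delivery really was low.

First, reimage the tumours and muscle without liver or spleen in the field, using about 745 nm excitation, 800 nm emission and fixed exposure. Compare radiant efficiency, ideally against uninjected tissue. Then extract DiR from weighed homogenates and read it against spiked tissue standards to get percent injected dose per gram. Around 1% or less would support poor delivery, whereas several percent points to imaging.

Next, check the remaining batch by DLS and zeta potential, before and after incubation in serum at 37°C. Aggregation or coating loss would explain rapid clearance and calls for a denser or covalently anchored coat, or some PEG. Run the serum sample through size exclusion too. If DiR moves to lipoproteins, switch to a covalent label.

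If the particles pass, inject three mice, sample blood at 5 minutes and 1, 4 and 24 hours, and image with the liver covered. Include PEGylated liposomes of about 100 nm as a benchmark. If those also fail, suspect poor tumour perfusion, check CD31 staining, and try 300 mm³ tumours or another model.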